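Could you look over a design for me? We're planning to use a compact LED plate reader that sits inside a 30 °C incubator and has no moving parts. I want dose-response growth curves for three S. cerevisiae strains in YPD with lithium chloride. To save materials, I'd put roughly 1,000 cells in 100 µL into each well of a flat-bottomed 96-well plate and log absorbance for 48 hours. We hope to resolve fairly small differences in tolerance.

Raise both the inoculum and the volume, because your cultures will be standing still. In unshaken 96-well plates of YPD, a light seeding of S. cerevisiae turns into distinct microcolonies within a day, and supposedly identical wells yield different OD curves. A thousand founders vary by only about 3%, but that calculation misses this scatter, which could swamp small tolerance differences. Heavier seeding yields an even lawn and very repeatable curves. Patchy cell placement is the probable reason, though sparse wells might also contain different amounts of yeast.

The working recipe is an OD600 of about 0.01 in 200 µL. Those numbers may not transfer unchanged to your LED instrument, so begin there with one pilot plate.

1. Grow the strains to log phase and measure them in an ordinary spectrophotometer. Don't base the dilution on raw plate readings.
2. Prepare suspensions at 0.005, 0.01, 0.02 and 0.04 in YPD. The culture volume needed is the target OD multiplied by the final volume, divided by the culture's OD.
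3. Fill at least four wells per strain and density with 200 µL each. Smaller volumes give clumps and less consistent curves at the same starting OD.
4. Record every 30 minutes at 30 °C, leaving the plate undisturbed.
5. After a day, examine the well bottoms and overlay the replicates. Choose the lowest density that shows both a lawn and overlapping traces.
6. For the assay, prepare fresh log-phase cells at twice that density, such as 0.02 for a final 0.01.
7. Add 100 µL of cells to 100 µL of double-strength lithium chloride in YPD, pipetting gently three to six times. Make the controls the same way with plain YPD.

Run the full dose series at the chosen density, with 200 µL in every well.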